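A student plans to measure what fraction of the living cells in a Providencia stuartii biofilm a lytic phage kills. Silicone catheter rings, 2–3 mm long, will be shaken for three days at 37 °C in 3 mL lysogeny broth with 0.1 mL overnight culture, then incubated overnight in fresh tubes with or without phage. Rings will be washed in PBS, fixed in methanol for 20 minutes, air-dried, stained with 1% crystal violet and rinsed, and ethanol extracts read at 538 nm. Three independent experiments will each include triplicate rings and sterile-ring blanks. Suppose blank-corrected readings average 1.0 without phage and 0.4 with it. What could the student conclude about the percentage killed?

The tempting calculation is (1.0 − 0.4)/1.0, or 60%, but its meaning depends on what holds the dye. Crystal violet binds to living cells, dead cells and extracellular matrix, including DNA released by lysis. Methanol fixation also kills the bacteria before staining, and nothing in the procedure records which were alive beforehand. Sterile-ring blanks correct for dye held by silicone, but not for dead biological material.

For the decrease to equal the fraction killed, retained stain would have to fall in proportion to living cells. That is a poor assumption for a three-day biofilm treated with phage. Killed cells can leave debris and matrix attached, so even 99.9% killing could leave substantial staining. Conversely, lysis of a minority, or matrix degradation by phage enzymes, could loosen patches of living cells that then leave in the medium or the wash. Either effect could account for much of the observed reading, and they act in opposite directions.

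The comparison also includes overnight growth. The untreated biofilm may keep accumulating while the treated one stalls or regrows from resistant survivors. Some of the difference could therefore be growth prevented, with no corresponding loss of the cells originally present.

The student can conclude that phage-treated rings retained about 60% less crystal-violet-stainable biomass than untreated rings, assuming readings in the linear range. The percentage killed cannot be determined from these data. Estimating it requires parallel, unfixed rings to be washed, dispersed by a validated sonication or vortexing procedure, and plated for colony counts. Free phage should be removed or inactivated during recovery so that killing does not continue during plating. Counts before treatment and from both groups afterwards would give the net reduction in viable attached cells, while counts from the surrounding medium would help reveal survivors that had detached.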